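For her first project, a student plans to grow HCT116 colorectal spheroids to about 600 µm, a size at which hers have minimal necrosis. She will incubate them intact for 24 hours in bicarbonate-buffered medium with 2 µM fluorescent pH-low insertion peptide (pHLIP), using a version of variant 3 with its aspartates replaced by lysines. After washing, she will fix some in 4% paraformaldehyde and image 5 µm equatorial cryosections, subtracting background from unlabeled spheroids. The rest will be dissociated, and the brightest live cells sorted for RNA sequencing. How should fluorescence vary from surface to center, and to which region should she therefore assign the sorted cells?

A 600 µm spheroid is expected to be more acidic toward its center, because lactic acid and carbon dioxide accumulate there. Ordinary pHLIP variant 3 can report this because its aspartates become protonated at low pH, lose their charge and allow the peptide to insert across the membrane. Lysines remain positively charged throughout the relevant pH range. The substituted peptide therefore lacks the acid switch and is the kind normally used as a non-inserting control.

Any labeling must then reflect other differences between outer and inner cells, chiefly their access to peptide. Surface cells face 2 µM throughout the incubation, whereas inner cells receive only what gets past the intervening layers. Free diffusion over 300 µm would take far less than 24 hours, but a cationic, hydrophobic peptide should stick to negatively charged cell surfaces and be endocytosed along the way. This slows penetration and favors the rim, as does the greater activity of the outer cells. Even if the peptide eventually penetrated evenly, acidity would give it no insertion mechanism for concentrating in the core.

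Dead cells could bind it and create a bright center, but necrosis is minimal and the sort selects live cells. Optical attenuation cannot produce a false rim in 5 µm sections, and the unlabeled spheroids account for autofluorescence. Washing and dissociation may remove surface-bound peptide, but the internalized remainder should still favor the cells that were most exposed.

Fluorescence should therefore be highest at the surface and decline inward, possibly with weak signal overall, although the steepness cannot be predicted from these facts. The brightest live cells should be assigned to the outer, well-oxygenated, proliferative layers, provided her sections show that rim. If the profile is flat, they have no regional assignment. Calling them acidic core cells would very likely reverse the spatial interpretation of the sequencing.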